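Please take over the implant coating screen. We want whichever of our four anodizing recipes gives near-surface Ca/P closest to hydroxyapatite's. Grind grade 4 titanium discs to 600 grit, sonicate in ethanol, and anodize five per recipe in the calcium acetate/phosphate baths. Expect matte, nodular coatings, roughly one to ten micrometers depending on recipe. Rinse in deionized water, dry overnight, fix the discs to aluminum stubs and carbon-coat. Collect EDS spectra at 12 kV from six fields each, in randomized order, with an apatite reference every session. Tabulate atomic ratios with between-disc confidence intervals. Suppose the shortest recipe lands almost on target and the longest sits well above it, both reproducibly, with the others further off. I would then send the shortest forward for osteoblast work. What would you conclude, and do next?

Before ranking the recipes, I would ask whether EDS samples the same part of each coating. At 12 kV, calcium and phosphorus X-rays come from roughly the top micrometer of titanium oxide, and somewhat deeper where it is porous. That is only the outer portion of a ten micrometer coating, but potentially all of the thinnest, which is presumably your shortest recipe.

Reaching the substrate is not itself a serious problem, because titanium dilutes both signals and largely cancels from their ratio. But does the ratio then describe the outer layer? A thin coating's spectrum blends inner and outer material, while nodules can absorb the softer phosphorus X-rays preferentially and inflate Ca/P. Thickness and texture vary with recipe, so the ranking could reverse.

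Your controls would miss this. The apatite reference lacks the coatings' layers and relief, and randomization addresses only drift. Every field and disc shares its recipe's bias, giving tight intervals around a misleading value.

I would name no winner yet. Polish cross-sections of all four recipes and run at least three line scans each at 12 kV. Average the outermost 2 µm, narrowing to 0.5 µm on the thinnest coatings to limit inner-layer signal. Advance the recipe nearest 1.67, provided thin-film diffraction confirms apatite.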